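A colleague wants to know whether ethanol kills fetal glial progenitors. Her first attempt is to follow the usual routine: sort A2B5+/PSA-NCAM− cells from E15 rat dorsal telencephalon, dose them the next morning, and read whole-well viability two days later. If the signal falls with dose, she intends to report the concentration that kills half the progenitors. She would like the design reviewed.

That curve would attribute to progenitors the response of wells seeded mostly with neurons. A2B5 also marks some neurons in this region, leaving about three in four sorted cells βIII-tubulin+, and a whole-well reading cannot tell which type died.

She should first grow the fraction on fibronectin/laminin in DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF, where the neurons survive poorly. Seven days with two passages brings them below detection by staining. I recommend seeding the ethanol plates from that day-seven culture and reporting the result for culture-selected progenitors.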